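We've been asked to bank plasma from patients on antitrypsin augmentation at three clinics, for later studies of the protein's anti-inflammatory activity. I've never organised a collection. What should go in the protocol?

The main things to fix are sampling time relative to infusion and identical processing at all three clinics. I'd take a trough sample immediately before the dose and, if practical, a peak 30 to 60 minutes afterwards from the other arm. Record the product, lot, dose and times, and keep a little of each infused lot, because preparations differ and may not have the same anti-inflammatory activity. Plan a free thiol assay on those lots, since the state of the protein's single cysteine varies with manufacture and may affect some cell assays, though its relevance in patients is unknown.

Collect about 10 ml in EDTA, plus a lithium heparin tube for cell assays, where calcium chelation interferes. Leave out protease inhibitors, which compromise functional work. Spin within an hour at 2,000 g for 15 minutes at room temperature, transfer the plasma and spin again to remove platelets. Freeze 0.25 to 0.5 ml aliquots in barcoded, endotoxin-free tubes at −80°C within two hours. Clinics without that freezer can freeze and ship on dry ice.

Use one form for genotype, smoking, lung function, liver disease, steroids, CRP, antitrypsin level, processing times and haemolysis. Defer sampling for four weeks after an exacerbation. Include pretreatment samples or untreated deficient patients, plus healthy controls.

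Get ethics approval and transfer agreements moving first, with consent covering future research, genetics and sharing. Then do a dummy collection and shipment from each clinic, and split the bank between two alarmed freezers.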